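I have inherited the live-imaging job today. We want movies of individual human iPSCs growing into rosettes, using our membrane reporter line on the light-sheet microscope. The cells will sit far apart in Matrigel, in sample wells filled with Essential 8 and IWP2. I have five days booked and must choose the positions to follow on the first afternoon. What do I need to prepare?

Every chosen cell that dies wastes a position, so survival comes first. My reflex would be to add Y-27632 and leave it there, but that habit comes from monolayers. Lone cells in gel can die despite ROCK inhibition, and I might wrongly blame the laser. Unlike mTeSR1, my medium supplies no albumin.

I will therefore seed with 1% serum albumin, meaning 10 mg/mL, together with 10 µM Y-27632, keeping IWP2 at 2 µM. That should protect about as well as 10% CloneR. Albumin might carry lipids or limit oxidation, though neither explanation has been tested here.

I will mix cells in this medium 1:1 with Matrigel, give it 30–60 minutes at 37°C, and top up with more. I need a pause at 24 hours to exchange into medium containing just the two inhibitors.

Since other groups have had uneven results, I should rehearse off the microscope. I will count day 5 colonies in triplicate gels given Y-27632, albumin, both, or CloneR, and use that efficiency to decide how many positions to mark.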